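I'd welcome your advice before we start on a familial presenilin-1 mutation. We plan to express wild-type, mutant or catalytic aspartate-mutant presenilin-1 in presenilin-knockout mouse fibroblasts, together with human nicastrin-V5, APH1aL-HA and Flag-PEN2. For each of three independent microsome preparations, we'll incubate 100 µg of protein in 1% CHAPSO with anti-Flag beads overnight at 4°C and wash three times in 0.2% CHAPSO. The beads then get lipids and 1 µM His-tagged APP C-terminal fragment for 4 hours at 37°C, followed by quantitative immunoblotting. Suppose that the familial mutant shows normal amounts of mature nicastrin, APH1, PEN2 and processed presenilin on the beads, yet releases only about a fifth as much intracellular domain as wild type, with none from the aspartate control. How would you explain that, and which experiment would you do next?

The mutant most likely assembles normally into γ-secretase but is intrinsically poor at the ε-cleavage that releases the intracellular domain. I would next run a substrate titration at early, linear time points, normalised to processed presenilin on the beads.

Mature nicastrin, normal subunit recovery and presenilin endoproteolysis argue against defective assembly, while the inactive aspartate control ties the product to presenilin catalysis. Could Flag capture be selecting an unrepresentative subpopulation? Every active complex contains PEN2, both variants are captured identically, and your beads hold equal amounts of the mature components, so tag selection is not a credible source of a fivefold gap.

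Your single endpoint at 1 µM leaves open whether substrate binding or turnover is impaired. Try roughly 0.1 to 5 µM, as solubility allows. A higher apparent Km with preserved Vmax would suggest weaker substrate engagement, whereas a lower Vmax would indicate slower productive cleavage. Measure Aβ40 and Aβ42 in the same reactions to learn whether subsequent trimming also shifts towards longer peptides.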